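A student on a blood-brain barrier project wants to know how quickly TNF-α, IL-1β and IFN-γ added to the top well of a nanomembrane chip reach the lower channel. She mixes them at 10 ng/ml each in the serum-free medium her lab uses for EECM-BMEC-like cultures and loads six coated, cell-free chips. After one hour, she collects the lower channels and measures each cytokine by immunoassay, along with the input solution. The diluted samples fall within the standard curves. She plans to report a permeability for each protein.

**Question 1. Does she need to repeat the experiment at a lower concentration?**

No, she can use these measurements. Concentration becomes a concern when this mixture is applied to living, serum-free EECM-BMEC-like monolayers. Overnight, around 25 pg/ml of each cytokine can disrupt most barriers, and 50 to 100 pg/ml can cause cell loss. Such experiments call for titrating from about 1 pg/ml and confirming coverage first. Her chips are cell-free, so there is no monolayer to injure. An input of 10 ng/ml is a sensible way to make the transferred protein easy to measure.

**Question 2. How should she calculate permeability?**

She first reads each concentration from its standard curve and multiplies by the dilution factor. For each cytokine and chip, she then calculates Ps = Ct·V/(Ci·t·A). Here Ct is the collected concentration, V is the collected volume, Ci is the measured input concentration, t is time and A is membrane area. With matching concentration units, volume in cm³, time in minutes and area in cm², the answer is in cm/min.

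As in any diffusion assay, she confirms that the lower channel stayed much more dilute than the well and that the well was not appreciably depleted. Otherwise the formula underestimates permeability, and a shorter collection is needed. No blank correction applies, because the coated chip is itself the object of measurement.

**Question 3. What should she report, and what does it mean?**

She should give the six values for each cytokine, their mean and their standard deviation, together with the coating, medium, temperature, input concentration and collection time. She can read the results in the ordinary way: a larger value means that the protein reaches the lower channel more readily under those conditions. That answers her question about transport through the device.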